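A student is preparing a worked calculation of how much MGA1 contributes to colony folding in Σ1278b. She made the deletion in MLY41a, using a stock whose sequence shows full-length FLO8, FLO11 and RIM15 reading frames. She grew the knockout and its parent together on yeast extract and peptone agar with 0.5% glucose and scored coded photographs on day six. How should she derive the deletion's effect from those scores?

A parent's score minus its knockout's score equals the deletion's own effect plus any interaction with background mutations. That second term becomes large for mga1Δ in MLY40α, which carries a premature stop in RIM15. This student used MLY41a with a full-length RIM15, so that interaction is absent. Both strains are MATa haploids, so mating type and ploidy cancel too. She should simply subtract the knockout's typical score from the parent's, show the spread, and report the difference as the effect of deleting MGA1 on her ordinal scale.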